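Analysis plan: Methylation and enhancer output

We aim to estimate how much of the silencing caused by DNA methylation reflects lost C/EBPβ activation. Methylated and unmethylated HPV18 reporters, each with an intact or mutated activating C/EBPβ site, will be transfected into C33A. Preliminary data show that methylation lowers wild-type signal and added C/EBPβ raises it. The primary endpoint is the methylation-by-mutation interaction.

The proposed host, C33A, is deficient in the chromatin-remodeling ATPases BRM and BRG1. Possibly for that reason, such mutations barely register there, despite roughly fourfold effects in HeLa. An absent interaction would therefore be uninformative, and stimulation by added factor does not establish that the site operates.

Because support for this pattern is narrow and reports conflict, we will first compare the unmethylated constructs in C33A, HeLa and keratinocytes, as should anyone reusing this plan. We will estimate the interaction only where mutation alone reproducibly reduces activity.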